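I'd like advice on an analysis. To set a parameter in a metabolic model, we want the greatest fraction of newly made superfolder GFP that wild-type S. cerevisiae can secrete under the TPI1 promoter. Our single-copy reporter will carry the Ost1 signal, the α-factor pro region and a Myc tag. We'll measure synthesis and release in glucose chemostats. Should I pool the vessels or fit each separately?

Before fitting anything, notice that you are treating the most heavily equipped construct as the upper limit. An addition helps only while the problem it solves exists. Otherwise it may open a route to loss, which shifts every replicate alike and never appears in the error bars.

In your reporter, cotranslational targeting by Ost1 has already removed the problem that the pro region chiefly solves for this GFP, namely poor posttranslational ER entry. The pair does clear the ER sooner, and is effective in Pichia. In your yeast, though, it tends to secrete less than Ost1 alone, with more taken to the vacuole by Vps10. The reason for that extra susceptibility is unsettled. Your parameter could be precise but too low, and the model would attribute a leader's shortcoming to the cell.

Make a direct Ost1 fusion your leading candidate, retaining signal peptidase cleavage but removing the pro region, Kex2 site and spacer. Not every lab or protein gives the same order, so first blot medium and cells from this version, your hybrid and the complete α-factor leader, checking size as well as amount. Run the chemostats with the best, fit each vessel separately, and report the mean as specific to that protein and leader.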